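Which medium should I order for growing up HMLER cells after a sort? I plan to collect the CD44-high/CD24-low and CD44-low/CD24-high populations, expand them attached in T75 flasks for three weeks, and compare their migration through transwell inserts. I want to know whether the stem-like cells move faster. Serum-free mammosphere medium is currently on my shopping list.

Best answer: Start with complete medium containing 10% serum, which holds both phenotypes for about a month. Attached in mammosphere medium, your non-stem cells die, and the stem-like culture becomes mixed with epithelial cells within two weeks.

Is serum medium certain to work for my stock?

No. The evidence is limited, and results differ between labs. First grow both fractions attached in each medium for 14 days, then compare viability, shape and CD44/CD24 staining with freshly sorted cells. If complete medium keeps both alive and distinct, use it for the migration experiment.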